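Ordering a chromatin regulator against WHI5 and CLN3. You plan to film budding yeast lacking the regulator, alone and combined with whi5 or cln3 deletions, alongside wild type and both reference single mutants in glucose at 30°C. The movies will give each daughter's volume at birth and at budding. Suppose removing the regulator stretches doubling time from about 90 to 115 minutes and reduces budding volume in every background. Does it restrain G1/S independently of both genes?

Slow growth alone could produce this pattern. Across media giving doubling times of 86–124 minutes, wild-type daughters of equal birth size take nearly the same average time to bud, so the slower ones bud smaller. A growth defect carried into each double mutant can therefore pass for loss of an independent inhibitor.

To resolve it:

1. Pair each strain lacking the regulator with its counterpart that retains it. Time birth to budding in at least 300 daughters per strain for confirmation.
2. Compare durations within birth-size bins. One option is to take the intervals holding 80% of each strain's birth sizes, cut their overlap into ten equal-width bins, and average the differences in median duration.
3. Compare volume gain in those bins too.

Earlier budding with less gain suggests a lost inhibitor. Earlier budding with normal gain is probably spurious, and less gain on an unchanged schedule is what slow growth predicts.

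Steady timing is not established for every genetic cause of slowing, so read both measures in each pair. Place the regulator as a candidate inhibitor only where its deletion reduces both minutes and gain.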